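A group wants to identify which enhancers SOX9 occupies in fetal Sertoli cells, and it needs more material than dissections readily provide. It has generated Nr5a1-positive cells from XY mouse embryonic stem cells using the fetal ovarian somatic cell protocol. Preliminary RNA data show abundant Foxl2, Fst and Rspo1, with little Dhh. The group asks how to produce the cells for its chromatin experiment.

Sertoli enhancer maps require Sertoli identity. Early CHIR99021 activates WNT and induces Nr5a1, so it must stay. However, Nr5a1 marks gonadal cells of both sexes, and later WNT activity favors the ovarian program seen here. Lingering CHIR99021 effects may contribute, although that is unproven.

It follows that WNT should be inhibited after induction. The working condition is 20 μM IWR1 from day 4, preferably in 10% KnockOut Serum Replacement. That change suffices, so retain 20 ng/mL BMP4 and 2 ng/mL FGF9. Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells and confirm Amh before preparing chromatin.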